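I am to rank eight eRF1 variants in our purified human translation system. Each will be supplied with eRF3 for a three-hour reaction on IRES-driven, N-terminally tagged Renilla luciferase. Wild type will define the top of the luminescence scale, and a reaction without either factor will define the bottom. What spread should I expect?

My scale assumes that the end product disappears along with one way of making it. If there is a second way, the floor rises towards the ceiling. I remember annexin A2, which two proteases cut into fragments of almost equal size: block one, and the other keeps the band there.

Here the light is that band, and the second way is probably a mismatched tRNA reading the stop codon. The extended luciferase may still work, so even a dead variant could rank beside wild type.

I should be prepared for hardly any spread. Over hours, omitting both factors can leave activity nearly whole, apparently through readthrough. Other groups' findings are mixed, so I'll try my two reference reactions first, splitting each between luminescence and an anti-tag blot. I'll estimate extensions at 0.11 kDa per codon and treat aliquots with RNase A. If the light barely differs but omission gives longer bands that withstand digestion, I'll rank the variants by the fraction of product that is normally sized.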